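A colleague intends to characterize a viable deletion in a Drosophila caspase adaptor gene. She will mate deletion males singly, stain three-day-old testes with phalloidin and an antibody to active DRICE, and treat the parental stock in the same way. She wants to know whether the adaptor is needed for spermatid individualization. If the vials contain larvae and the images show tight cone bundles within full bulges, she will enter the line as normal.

Larvae, tight cones and full bulges can all come from a line in which about half the cysts individualize badly. The evidence is a single mutant, so we don't know how common this is, but her planned entry would go beyond her data.

She should keep the staining as a screen and add electron microscopy of both stocks, matched for age and rearing, with at least two to three testes apiece. She should score only central cysts whose mitochondrial derivatives have differentiated, as shared cytoplasm is normal earlier on. Each cyst needs two verdicts: whether all 64 spermatids are separately enclosed, and whether their cytoplasm has been removed. Enclosure can succeed while large fingers of cytoplasm remain. Scoring the parental stock by the same rules will show how often cysts caught partway through look like failures.

A clear excess of either fault should be entered as a defect, even with larvae in every vial. Otherwise, she should enter her counts with "no large defect detected." Until then, passing results justify only "fertile, with normal-looking cones."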